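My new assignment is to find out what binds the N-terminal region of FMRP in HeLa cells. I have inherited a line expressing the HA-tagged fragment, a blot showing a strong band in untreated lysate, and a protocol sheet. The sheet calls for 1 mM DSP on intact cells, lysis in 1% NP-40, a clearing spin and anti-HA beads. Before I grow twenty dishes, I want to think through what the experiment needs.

First I must titrate DSP far below the dose on that sheet, centering on 10 µM. FMRP self-associates and joins large RNA-protein assemblies, which 1 mM probably stitches into networks. I could lose most of my bait in the spin. The soluble window may be around 1–10 µM, so halving the dose a few times would miss it.

I will treat washed cells in PBS with 0, 0.5, 1, 5, 10, 25, 50 and 100 µM for 30 minutes at room temperature, then quench for 15 minutes with 20 mM Tris, pH 7.5. After lysis, I will blot equal cell equivalents of reduced pellet and supernatant for the fragment and endogenous FMRP. My working dose will be the highest before either pellet-to-supernatant ratio clearly exceeds its untreated value. Cell density and volume per dish must stay fixed when I scale up.

The evidence for this window is narrow, and solubility does not prove crosslinking. I will therefore look for larger species on a non-reducing gel and compare partner recovery with and without DSP.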